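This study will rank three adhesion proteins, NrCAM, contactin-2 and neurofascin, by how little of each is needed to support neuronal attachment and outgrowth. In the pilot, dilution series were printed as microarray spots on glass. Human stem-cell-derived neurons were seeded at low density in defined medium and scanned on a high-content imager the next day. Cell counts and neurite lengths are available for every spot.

The customary analysis would fit each readout against printed concentration and call flat curves inactive. We will not rank on that basis. Glass can sustain attachment and outgrowth, apparently through cell-shed proteins, and subtracting that baseline cannot recover a response it has masked. Because reports are inconsistent, we will check the pilot's unprinted areas for growth.

The primary analysis will use hexagonal gold nanodot fields at 30, 55, 70, 85 and 140 nm, verified by electron microscopy. The surrounding glass will be passivated with polyethylene glycol (PEG). Each ectodomain will be held by a membrane-proximal His tag on nickel-loaded thiol-nitrilotriacetic acid.

The decisive acceptance criterion is that PEG-only regions remain essentially unoccupied until scanning. Immunostaining, cells and neurites must also end at field borders, and laminin controls must support growth.

Spacing d, in nanometers, will be converted to 1.155 × 10⁶/d² molecules/µm², assuming single occupancy. Proteins will be ranked by the lowest density supporting each readout, with attachment and length treated separately. Abrupt changes or dips will prompt additional spacings.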